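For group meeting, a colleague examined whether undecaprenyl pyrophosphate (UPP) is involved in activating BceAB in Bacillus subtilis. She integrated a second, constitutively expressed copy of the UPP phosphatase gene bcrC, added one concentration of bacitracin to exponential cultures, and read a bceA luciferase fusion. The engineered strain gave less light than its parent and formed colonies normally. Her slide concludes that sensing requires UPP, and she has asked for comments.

Overproducing an enzyme to drain the target is the customary test, but it can halve reporter output nonspecifically while leaving growth and viability intact. Her result therefore neither supports nor excludes UPP. At low occupancy, complex abundance approximates [drug][target]/Kd, so the informative quantity is the dose needed for a half-maximal response, the EC50. I recommend these steps.

1. Delete bcrC so that UPP accumulates, which may give a sharper result than depletion. If a pathway model is available, check that neighboring intermediates should be spared.

2. Give the parent, deletion and overproducer a full subinhibitory bacitracin series, reaching the plateau where possible. Include untreated wells to see whether UPP alone triggers signaling. Read luminescence per OD near 30 minutes.

3. Compare the raw plateaus, then express each strain's response from its own minimum to its own maximum. Fit y = 100/(1 + (EC50/dose)^h), with h as the slope. Judge shared against separate EC50 fits using an extra sum-of-squares F test.

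4. Repeat with mersacidin, which activates BceAB through lipid II, and with nisin on a PsdAB reporter. These controls decide the interpretation, because severe UPP depletion could also lower a plateau. Colony counts cannot stand in for them, nor can inactive BcrC, since the enzyme's activity may upset the whole pathway.

5. Because BceAB regulates its own production, confirm the effect with bceAB under an independent promoter. Complement the deletion as well.

She can claim UPP dependence if bacitracin's EC50 shifts while curve shape and controls remain unchanged. If plateaus fall for the controls too and the normalized curves coincide, the effect is general. Until then, the slide should say "inconclusive."

Even a specific shift would not establish direct binding. The approach relies on modeled UPP pools in one species, and other groups' results are mixed, so she should check that it holds in independently built strains.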